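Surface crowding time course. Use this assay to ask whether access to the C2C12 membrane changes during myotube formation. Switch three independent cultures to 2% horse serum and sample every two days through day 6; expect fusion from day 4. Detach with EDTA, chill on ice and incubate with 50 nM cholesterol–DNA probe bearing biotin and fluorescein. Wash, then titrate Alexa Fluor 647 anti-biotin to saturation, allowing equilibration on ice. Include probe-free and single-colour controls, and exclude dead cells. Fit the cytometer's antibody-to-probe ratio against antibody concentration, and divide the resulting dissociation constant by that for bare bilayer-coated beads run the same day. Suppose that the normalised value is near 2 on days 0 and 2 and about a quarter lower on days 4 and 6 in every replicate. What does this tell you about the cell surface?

The surface of the sampled cells becomes more accessible to antibody around the onset of fusion, consistent with reduced crowding. The normalised dissociation constant falls from about 2 to 1.5. Taking its natural logarithm, the energy penalty for reaching the membrane drops from roughly 0.7 to 0.4 kT, so some barrier remains relative to a bare bilayer.

Could the larger size of fused cells produce this fall? Size changes how much probe and antibody a cell carries, but both signals come from the same surface, and taking their ratio cancels membrane area. Moreover, the dissociation constant comes from the antibody concentration giving half-maximal binding, which does not depend on overall brightness or cell volume. Chilling suppresses internalisation, so the measurement remains one of surface binding. A change in surface-to-volume ratio therefore does not explain the shift.

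The same-day beads account for variation in the antibody, and the fall recurs in all three cultures. Report an approximately 25% decrease in normalised dissociation constant, appearing between days 2 and 4 and persisting through day 6.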